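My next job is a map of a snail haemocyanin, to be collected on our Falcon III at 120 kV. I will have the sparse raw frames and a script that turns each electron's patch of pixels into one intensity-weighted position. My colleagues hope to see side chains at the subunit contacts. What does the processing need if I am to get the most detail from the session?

The script needs one change. This detector was designed for 300 kV, and at 120 kV I should expect about a quarter of the events to cover five or more pixels. Centroids lose high-resolution information for those events. Taking the brightest pixel would recover some, but sharing the count across the footprint recovers more.

So I must hold on to the raw frames, because EER would keep only positions. After gain correction and thresholding, I will group touching pixels into events. Anything under five pixels keeps its sub-pixel centroid. Anything larger contributes 1/N to each of its N pixels, so an eight-pixel event puts an eighth in each, whatever their brightness.

I should not promise side chains on the strength of this. With alignments unchanged, the whole map would gain about 0.1 Å or less. Fresh processing can bring that to around half an ångström for a mid-sized complex, but adds little for a large capsid, and my particle is big too.

I will spread the large events and run everything from motion correction on the recounted movies.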